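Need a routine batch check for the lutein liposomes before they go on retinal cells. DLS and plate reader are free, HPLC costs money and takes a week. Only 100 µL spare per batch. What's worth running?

Run DLS for size and an absorbance scan for lutein content on every batch. Together they need about 40 µL, and you can save HPLC for validation and troubleshooting.

- For DLS, dilute 10 µL to 0.5 to 1 mL in filtered formulation buffer and take three readings. For extruded liposomes, reasonable starting limits are a PDI below 0.2 and a size within about 15% of your usual value.
- For content, dilute two 15 µL aliquots to 300 µL each with ethanol, which dissolves the liposomes and removes their scattering. Vortex, spin down any precipitate and read 200 µL at 445 nm. Use lutein standards of about 0.5 to 8 µg/mL in the same solvent, and blank with empty liposomes treated identically. Read promptly, since ethanol evaporates.
- For degradation, scan those same wells from 350 to 550 nm. Expect a main peak near 445 nm, another near 474 nm and a shoulder around 420 nm. Flattened peaks or a shift towards shorter wavelengths suggest oxidation or isomerisation.

Use your first three good batches to set the normal range. I'd dose by measured lutein, but investigate anything more than about 20% off, because compensating for a weak batch also gives the cells more lipid. Include empty liposomes at the same lipid dose as your cell control.

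If you sterile filter, take your sample afterwards, because the filter can remove lutein crystals. Work in dim light, and check your standard stock in a cuvette, since the powder oxidises in storage. In ethanol, 1 µg/mL reads about 0.255 over a 1 cm path.

HPLC is worth paying for once to confirm the plate assay, and again if the spectrum changes or the cells respond oddly, as absorbance can miss modest degradation. Keep the remaining 60 µL dark at −80 °C, ideally under nitrogen, so you can send it later.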